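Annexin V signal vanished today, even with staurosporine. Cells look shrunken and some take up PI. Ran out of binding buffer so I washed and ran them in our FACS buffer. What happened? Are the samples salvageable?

Your FACS buffer almost certainly stripped off the Annexin V. Its binding to phosphatidylserine needs calcium, and FACS buffer is usually calcium-free PBS, often with EDTA. PI doesn't need calcium, so it still worked, and the shrinkage suggests that the staurosporine did too.

The Annexin data already acquired can't be recovered, but leftover cells may be usable if they are unfixed and have been kept cold for no more than a few hours:

- Make binding buffer from 10 mM HEPES at pH 7.4, 140 mM NaCl and 2.5 mM calcium chloride. Avoid adding calcium to PBS, since it can precipitate.
- Wash the cells twice in it, at 300 g for five minutes, to remove any EDTA.
- Resuspend about 100,000 cells in 100 µL and add fresh Annexin V, typically 5 µL, because the original was washed away.
- Incubate for 15 minutes at room temperature in the dark, add your usual PI and 400 µL of binding buffer, and run within an hour without washing.

Try the staurosporine and untreated tubes first. If the staurosporine signal returns and the untreated cells remain mostly negative, run the rest. If there is still no signal, check the detector settings and try another vial of Annexin V.

Treat rescued results as provisional, since the cells have continued dying and extra washes lose fragile ones. If the samples sat overnight, the untreated background is high or you need publication numbers, repeat the experiment. Today's files still give you the PI-positive fraction, although that misses early apoptosis.

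A filtered 10x stock of binding buffer keeps for months in the fridge and makes a useful backup.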